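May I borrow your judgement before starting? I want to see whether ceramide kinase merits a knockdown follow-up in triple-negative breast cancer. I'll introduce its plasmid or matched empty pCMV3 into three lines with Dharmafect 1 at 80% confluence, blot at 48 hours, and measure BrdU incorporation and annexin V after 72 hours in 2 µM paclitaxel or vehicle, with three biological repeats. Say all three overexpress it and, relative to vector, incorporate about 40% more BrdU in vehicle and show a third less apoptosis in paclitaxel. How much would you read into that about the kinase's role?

Lipid transfection delivers plasmid to a fraction of the cells and gives a few days of strong expression, with some stress from the lipid and foreign DNA. Could that stress alone shift BrdU or annexin V? It could against untouched cells, but your empty-vector cells get the same reagent, backbone and handling. To explain your result, it would have to favour the kinase wells consistently across three lines and three repeats, and any extra burden from making a protein would tend to slow growth and increase death. You would be seeing the opposite.

So I'd take it at face value: extra ceramide kinase promotes DNA synthesis and protects against paclitaxel-induced apoptosis in these lines. That fits an enzyme that converts pro-apoptotic ceramide into ceramide-1-phosphate, which favours growth and survival. Since untransfected cells dilute both readouts, the effect per expressing cell may be larger still.

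Whether the cells depend on their own kinase is what the knockdown will tell you, and this would be good reason to do it.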